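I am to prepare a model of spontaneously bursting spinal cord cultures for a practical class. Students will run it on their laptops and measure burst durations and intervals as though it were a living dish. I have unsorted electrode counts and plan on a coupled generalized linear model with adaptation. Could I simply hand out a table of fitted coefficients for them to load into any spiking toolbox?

A table would leave each toolbox to decide how counts are drawn, and those counts drive the next bin. For saturating models of cortical cultures, that decision matters. Negative-binomial noise stops bursts sooner, so the same coefficients under Poisson sampling give frequent bursts that linger. Preparing a separate Poisson fit does not rescue things there, because it bursts only very sparsely.

I will therefore fit and simulate with negative-binomial counts and saturation. I will fix the shape r beforehand, around the electrode count that separates lulls from bursts. For a generator that counts failures before r successes, I need success probability r/(r + λ) to get mean λ. Then I will inspect the model running on its own output.

I cannot assume the cortical result holds for spinal cultures. If the class needs a Poisson toolbox, I will try both samplers on the same coefficients over several seeds, with detection unchanged, and ask whether durations and intervals move more than reseeding moves them.

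My handout will bundle the coefficients, r and the sampling code.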